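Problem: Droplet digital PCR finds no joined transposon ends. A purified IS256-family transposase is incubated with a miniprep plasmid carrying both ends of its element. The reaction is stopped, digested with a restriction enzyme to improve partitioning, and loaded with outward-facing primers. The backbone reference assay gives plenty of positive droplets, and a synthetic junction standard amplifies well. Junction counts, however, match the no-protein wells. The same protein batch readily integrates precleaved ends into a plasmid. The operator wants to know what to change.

Likely cause: The donor was supercoiled while the transposase was present. A copy-out/paste-in enzyme can favor supercoiled targets for integration yet need linear donor to form detectable Figure-eight junctions. Your digest comes too late, because cutting cannot reveal junctions that never formed.

Remedy:

1. Cut the donor once in the backbone before adding transposase, leaving both ends and their flanks intact. Confirm the cut on a gel and clean up the DNA.
2. Make this the main reaction, and run an equal amount of supercoiled donor beside it. Do this before varying metals or temperature.
3. Include a linear donor with only one end, and a reaction with inactive transposase or no protein.
4. Start with submicromolar protein, since a few micromolar may aggregate. Choose the incubation time from a time course.
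5. Stop the reactions, then linearize the supercoiled sample so that both templates amplify comparably.
6. Measure junctions with the outward-facing primers. Expect a product equal to both primer-to-end distances plus a short spacer, roughly 6–8 base pairs if your enzyme resembles ISCth4.
7. Amplify the same samples by ordinary PCR, clone the band, and sequence a few dozen colonies, since many may be other products. Match each spacer to the donor flanks. The end whose flank supplied it was attacked, and either end may be.
8. If junctions are still absent, recheck the protein by integrating precleaved end oligonucleotides into a supercoiled target. Include the full subterminal binding site, as ends under about 25 base pairs may work poorly.

The evidence for this preference is limited to endpoint PCR with one enzyme and one donor, and it may not extend to your protein or to cells. To check it, count junctions from linear, supercoiled and relaxed circular donors. The relaxed circle separates the effect of relaxation from that of free DNA ends.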